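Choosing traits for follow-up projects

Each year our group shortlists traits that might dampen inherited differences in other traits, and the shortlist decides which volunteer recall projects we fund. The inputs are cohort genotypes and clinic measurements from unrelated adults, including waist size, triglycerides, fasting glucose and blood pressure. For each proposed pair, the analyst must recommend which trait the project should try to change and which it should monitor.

1. Examine direction before ranking anything, or we may target the wrong trait. If monitored trait Y modifies genetic effects on candidate E, then E contains g×Y for some genetic value g. An interaction score times measured E then predicts Y artificially, even with robust errors or replication.
2. Standardize traits and split the cohort 80:20 to keep testing independent. In discovery, scan Y ~ aG + E + b(G×E) and E ~ dG over dosages G, with covariates.
3. Build standardized holdout scores S_add, S_int and S_E from weights a, b and d. Set aside candidates that S_E predicts poorly, because this test cannot assess them.
4. **Test the product in Y ~ S_add + E + S_int + S_int×S_E + covariates.** This is the essential safeguard, because S_E lacks g×Y. Retain measured E as a main effect.
5. Reverse the roles, rescan and retest. Correct for every pair and direction to limit chance findings.
6. Shortlist one-way signals whose reverse test had reasonable power. Check power and calibration by simulating on our genotypes, since validation is mainly simulation-based. Present selections as leads, because asymmetry does not prove that changing E will work.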